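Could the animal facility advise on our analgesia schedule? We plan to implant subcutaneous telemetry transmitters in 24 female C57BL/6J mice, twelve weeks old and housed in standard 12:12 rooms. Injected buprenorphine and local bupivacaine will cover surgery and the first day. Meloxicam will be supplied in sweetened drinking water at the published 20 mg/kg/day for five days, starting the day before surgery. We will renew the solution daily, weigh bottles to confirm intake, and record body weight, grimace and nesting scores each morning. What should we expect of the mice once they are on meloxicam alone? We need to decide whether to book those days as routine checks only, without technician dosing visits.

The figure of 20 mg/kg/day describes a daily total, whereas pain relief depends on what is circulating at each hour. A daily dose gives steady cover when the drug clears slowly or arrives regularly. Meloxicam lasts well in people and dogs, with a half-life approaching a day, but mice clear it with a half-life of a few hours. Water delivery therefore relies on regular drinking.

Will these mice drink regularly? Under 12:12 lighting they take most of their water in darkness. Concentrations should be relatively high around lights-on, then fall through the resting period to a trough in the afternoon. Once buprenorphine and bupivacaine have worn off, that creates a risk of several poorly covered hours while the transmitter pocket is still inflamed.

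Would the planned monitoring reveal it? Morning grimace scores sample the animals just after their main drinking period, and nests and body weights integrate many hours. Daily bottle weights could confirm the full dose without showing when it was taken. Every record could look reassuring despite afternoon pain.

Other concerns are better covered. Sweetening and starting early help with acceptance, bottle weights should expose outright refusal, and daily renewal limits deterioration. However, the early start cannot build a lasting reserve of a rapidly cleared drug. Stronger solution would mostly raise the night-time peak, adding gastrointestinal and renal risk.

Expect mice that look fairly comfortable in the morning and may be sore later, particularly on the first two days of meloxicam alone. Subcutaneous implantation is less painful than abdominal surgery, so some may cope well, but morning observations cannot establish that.

Should the gap be filled, or the regimen replaced? Extra daytime analgesia would leave the night-time peaks untouched, so the answer depends on whether five days of those are safe. That could only be found out by experiment. At 20 mg/kg/day in water, it can cause stomach and intestinal inflammation in this strain, with marked weight loss and sometimes serious illness in females. The evidence is narrow, but it applies to animals like yours, and normal grimace and nesting scores do not establish safety.

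We advise removing the meloxicam water from the protocol and booking technician dosing visits. Keep the bupivacaine and first-day buprenorphine, then continue buprenorphine through the days that meloxicam was meant to cover, at a dose and interval the facility veterinarian sets to span both day and night. Pain relief will then no longer depend on when a mouse drinks. Add a pain score just before a dose is due, when cover is weakest, so that the veterinarian can adjust the interval if necessary.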